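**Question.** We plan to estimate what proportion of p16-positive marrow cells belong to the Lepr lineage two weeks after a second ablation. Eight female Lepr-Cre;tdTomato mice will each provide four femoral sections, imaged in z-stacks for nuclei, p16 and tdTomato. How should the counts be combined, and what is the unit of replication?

**Model answer.** The reporter persists through changes of cell type, and labels found beyond their original owners can mislead. Antibody drifting between single-cell capture particles, for example, makes non-secretors look active. In repeatedly injured marrow, adipocytes inherit the reporter and carry most of the lineage's p16, so a claim about stroma would require scoring them separately.

That error depends on reading ancestry as present identity. This question asks only about ancestry, and a red adipocyte belongs to the lineage as fully as a red stromal cell.

Pool the four sections within each mouse, and divide red p16-positive cells by all p16-positive cells. Report the mean and confidence interval across eight mice as the Lepr-lineage share.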